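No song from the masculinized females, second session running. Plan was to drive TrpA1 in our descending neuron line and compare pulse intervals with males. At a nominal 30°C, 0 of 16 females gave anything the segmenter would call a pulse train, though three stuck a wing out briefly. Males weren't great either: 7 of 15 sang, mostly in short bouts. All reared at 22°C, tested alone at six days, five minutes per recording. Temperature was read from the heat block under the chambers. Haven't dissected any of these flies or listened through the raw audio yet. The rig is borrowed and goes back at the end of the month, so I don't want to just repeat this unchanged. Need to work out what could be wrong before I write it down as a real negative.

I can't call this a negative with only 7 of 15 males singing. My best bet is weak activation, and females may need more drive than males. In order of likelihood:

- The chambers are cooler than the block. I'll put a fine thermocouple at fly height in a closed chamber, then try males at measured temperatures of 28, 30 and 32°C.
- The segmenter is missing quiet or abnormal pulses. I'll listen and inspect traces around the three wing extensions, using male bouts for comparison, and score by hand if necessary. Faint male song would point to microphone placement or gain.
- The neurons are absent or weakly labeled in females. I'll stain five brains and nerve cords per sex with a membrane reporter, and recheck that the cross delivers both TrpA1 and the masculinizing allele. If cells are missing and the females are fruM/+, I'll try fruM over the fru4-40 deficiency, since masculinization can be incomplete over a wild-type allele.

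Audio and temperature come first, since they take an afternoon. Backup crosses also go in today, with CsChrimson at 25°C if there's time (red light, adults kept dark on 0.4 mM retinal for three days).

Once about 80% of males sing, I'll interleave females, males and no-driver controls in prewarmed chambers with video, taking females up to 33°C. If they have labeled neurons and still stay silent, I'll record no song in that genotype under conditions that reliably drive males.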